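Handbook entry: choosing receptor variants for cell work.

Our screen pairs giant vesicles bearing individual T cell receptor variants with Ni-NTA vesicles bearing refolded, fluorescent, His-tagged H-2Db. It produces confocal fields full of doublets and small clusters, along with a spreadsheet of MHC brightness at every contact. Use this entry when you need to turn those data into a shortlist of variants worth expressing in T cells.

Rank variants only on confirmed MHC–receptor contacts, after measuring what the MHC does alone.

1. Image each MHC batch without receptor at the screening density. It can adhere to itself across vesicles, making an inactive variant look useful.
2. Run CD58 alone and CD2 mixed with CD58. These show what negative and positive results look like.
3. Compute R = contact intensity / sum of the two free-membrane intensities, using background-subtracted means. Overlap gives 1, so a lipid dye should stay there, while self-binding MHC exceeds it.
4. Give receptor vesicles their own color, and tabulate MHC–MHC contacts separately. Pooling them credits the receptor with binding it did not cause. Repeat any screen in which partners cannot be identified.
5. Rank the MHC–receptor means from at least three preparations at matched loading, showing the MHC-only baseline alongside, so readers can see the receptor-independent effect.
6. Confirm finalists in cells using a weaker peptide and ZAP70 recruitment. Keep a self-binding batch if it passes, because such batches can still support specific recognition.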